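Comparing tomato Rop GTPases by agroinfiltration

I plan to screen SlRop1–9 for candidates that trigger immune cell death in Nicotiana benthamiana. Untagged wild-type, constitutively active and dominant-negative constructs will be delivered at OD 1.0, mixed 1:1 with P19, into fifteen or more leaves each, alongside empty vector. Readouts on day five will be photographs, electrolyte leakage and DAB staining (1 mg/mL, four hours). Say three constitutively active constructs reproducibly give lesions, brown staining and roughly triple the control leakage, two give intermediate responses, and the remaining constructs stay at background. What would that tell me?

I'll start with what separates a responding patch from its control. Both receive Agrobacterium and P19, so the background from infiltration should cancel at matched density. Empty vector doesn't match the burden of making a foreign GTPase, but the wild-type and dominant-negative versions come close, and they stay at background. For burden alone to explain the lesions, the active versions would have to accumulate far better than their nearly identical counterparts and be toxic for some unrelated reason. Signalling from the activated state seems much likelier.

What may not cancel between Rops is protein abundance, and without tags I can't easily see it. Could a silent construct simply be poorly expressed? These are small, closely related proteins in another solanaceous plant, with silencing suppressed, and five of the nine active forms evidently reach effective levels. Widespread failure is therefore unlikely. A severalfold difference could still turn a strong response into an intermediate one or hide an individual candidate, but it wouldn't undo the positives, which are what this screen is meant to find.

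I also wonder how independent the readouts are. Dying tissue leaks ions and can stain with DAB whatever killed it, so their agreement on day five supports cell death with peroxide accumulation, without showing that peroxide came first or that an immune pathway was responsible.

I would conclude that three SlRops, when activated and overexpressed, are sufficient to trigger cell death resembling a hypersensitive response in N. benthamiana, and that two more are weaker candidates under these conditions. The quiet wild-type and dominant-negative forms fit a requirement for the GTP-bound state. I'd take the three forward, testing early defence markers, dependence on immune components such as SGT1, and function in tomato. The other four would be recorded as giving no response in this assay, with protein levels checked only if I wanted to call them inactive.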